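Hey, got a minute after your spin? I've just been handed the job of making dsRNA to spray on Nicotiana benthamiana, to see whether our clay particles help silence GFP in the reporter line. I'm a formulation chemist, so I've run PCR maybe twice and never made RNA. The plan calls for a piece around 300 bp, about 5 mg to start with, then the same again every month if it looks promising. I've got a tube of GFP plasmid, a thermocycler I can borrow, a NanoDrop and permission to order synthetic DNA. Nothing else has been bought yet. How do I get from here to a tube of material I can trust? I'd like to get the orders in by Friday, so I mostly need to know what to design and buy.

Buy a high-yield T7 transcription kit and order a ready-made plasmid template with outward-facing promoters. The usual inward-facing pair can yield severalfold less, probably because the polymerases collide, which means extra kits every month.

First, confirm which GFP your plants carry. The common 16c line has mGFP5-ER, whose DNA differs too much from EGFP for dependable silencing, so your plasmid may be the wrong one. I'd use 300 bp matching the plant's transgene, plus an unrelated control of similar length, such as luciferase. For each, specify this order: three leftward terminators (T7, rrnB T1, T7), target, leftward T7 promoter, 225 bp spacer, rightward T7 promoter, target, three rightward terminators. Both target copies must face the same way, or you'll make only one strand. Order sequence-verified maxipreps, and have a molecular biologist check the designs before Friday.

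Repeats can hinder synthesis, so ask the vendor now. If they can't deliver, order the plain fragments and PCR reagents, amplify two templates with a T7 tail on opposite ends, transcribe separately and mix equal amounts.

Also order a restriction enzyme that cuts only the backbone, DNA cleanup columns, RNase T1, one or two 50-reaction kits such as HiScribe T7 or MEGAscript T7 for each construct, RNase-free DNase, 3 M sodium acetate, ethanol, and nuclease-free water, tubes and filter tips. Borrow a cold microcentrifuge and gel equipment, and get agarose, stain and a quantitative DNA ladder.

Cut the plasmid, confirm a single band and clean it up. Try one 20 µL transcription with 250 fmol of template (about 0.6 µg) for two hours at 37°C. Heat to 75°C for five minutes, cool slowly, then treat with DNase and RNase T1, which trims the single-stranded tails. Precipitate with a tenth volume of acetate and 2.5 volumes of ethanol, wash twice with 70% ethanol and dissolve in water. Avoid phosphate buffers, which can compete for the clay. Budget about 2 mL of reaction for 5 mg, but scale from your pilot's yield.

Look for one band near 300 bp and an A260/A280 around 2. Use 45 µg/mL per A260 unit, but check against the ladder, because leftover nucleotides inflate NanoDrop readings. Freeze in aliquots.

Get a quote for custom dsRNA too. If the price and lead time are comparable, buying it lets you concentrate on the formulation.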